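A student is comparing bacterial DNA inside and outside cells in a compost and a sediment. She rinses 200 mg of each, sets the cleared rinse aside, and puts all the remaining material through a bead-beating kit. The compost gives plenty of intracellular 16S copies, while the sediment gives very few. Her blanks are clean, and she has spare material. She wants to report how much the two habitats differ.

**Question 1. Does the sediment necessarily contain fewer bacteria?**

No. Solids in the bead tube can remove more DNA than their attached cells add, possibly by adsorbing it or protecting cells from breakage. Retaining solids can help in compost yet leave almost nothing from sediment, so her contrast may reflect recovery.

**Question 2. Which procedure should she try for each material?**

For 200 mg of sediment, she adds 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. She mixes gently for two 5-minute periods, chilling between them, and spins at 500×g for 10 minutes at 4 °C. After two further 400 µL washes and spins, she centrifuges the pooled supernatants at 10,000×g for 30 minutes at 4 °C. She purifies extracellular DNA from the liquid without lysis and bead-beats only the cell pellet. This route is unsuitable for eukaryotes, since the slow spin removes large cells.

For compost, she uses 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. The spins stay the same, but she lyses cells and solids together.

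**Question 3. What settles the choice?**

Her own replicated pilot does, since the evidence is limited and inconsistent. She spikes each matrix with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and waits 15 minutes. Keeping buffers constant, she extracts pellet alone, solids alone and both combined. She measures unique single-copy targets by digital PCR, diluting to detect inhibition.

Percent recovery = 100 × copies per µL of eluate × elution volume in µL ÷ copies added.

Wherever the combination trails the pellet, she omits the solids or extracts them separately. She sets elution volumes and dilutions from these results and measures every spike in both DNA fractions to detect crossover. Finally, she compares native 16S yields and profiles, because fresh spikes probably detach more readily than resident cells.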